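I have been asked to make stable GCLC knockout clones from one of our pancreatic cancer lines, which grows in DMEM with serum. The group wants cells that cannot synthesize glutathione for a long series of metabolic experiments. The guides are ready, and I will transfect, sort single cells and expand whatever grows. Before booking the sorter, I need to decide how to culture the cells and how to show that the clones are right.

The medium will decide this job. Since GPX4 uses glutathione (GSH), a ferroptosis inhibitor is tempting. But GCLC-null pancreatic cancer cells die largely by apoptosis, so vitamin E misses the main cause, and ferrostatin-1, though untested, probably would too. N-acetylcysteine does not rescue them, and I cannot assume that GSH ethyl ester or γ-glutamylcysteine refills their pool.

1. I will use 3 mM plain reduced GSH plus 100 µM β-mercaptoethanol. That means dissolving GSH freshly in water, allowing 0.92 mg per mL of medium, and diluting 55 mM β-mercaptoethanol 1:550. I need both, because GSH alone supports four days of growth but almost no colonies.

2. Both stay in from sorting through expansion and routine culture. Starting at transfection and refreshing every two to three days are sensible, untested precautions. A healthy mixed pool proves little, since wild-type cells partly rescue their neighbors.

3. I will keep small, late colonies, because even supplemented knockouts lag behind parental cells.

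4. I will confirm clones by sequencing and immunoblotting. Intracellular GSH should stay depleted even when the medium works, so that measurement alone cannot guide my choice of supplements.

5. Any alternative medium must match the combination in colony formation, with 1,000–3,000 knockout cells per 60 mm dish, scored at days 10 and 17.

6. Other labs' results are mixed, so I will check how our line dies. After withdrawing the supplements, I will follow viability and BODIPY C11 oxidation for 96 hours with no addition, the combination, 10 µM vitamin E or 20 µM Q-VD-OPh, alongside a ferroptosis-positive control. I expect full survival with the combination, partial rescue with Q-VD-OPh and none with vitamin E. If lipid peroxides rise and vitamin E rescues, I will add ferroptosis protection.

These doses are not established optima, and whether β-mercaptoethanol alone would suffice is unknown. I will not reuse the recipe for GPX4 or xCT knockouts, which do die by ferroptosis.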